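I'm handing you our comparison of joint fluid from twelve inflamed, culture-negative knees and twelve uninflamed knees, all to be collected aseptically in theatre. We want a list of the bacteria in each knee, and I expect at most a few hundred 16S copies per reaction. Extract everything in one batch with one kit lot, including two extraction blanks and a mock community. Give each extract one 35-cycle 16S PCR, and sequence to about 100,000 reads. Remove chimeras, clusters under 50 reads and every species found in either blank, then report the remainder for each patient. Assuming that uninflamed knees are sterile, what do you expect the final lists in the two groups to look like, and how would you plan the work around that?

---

The natural expectation is empty lists for sterile knees and a few organisms in inflamed ones. That requires the filters to remove all the background.

Differences between kit lots or batches cannot explain surviving species, since there is only one of each. Chimeras and scattered sequencing errors should mostly fall to the stated filters. Aseptic collection limits skin organisms, but does nothing about bacterial DNA in reagents.

The question is therefore whether two blanks can catalogue that DNA. Reagent contamination is generally diverse, with a few common species and many rare ones. With at most a few hundred copies per reaction, each rare species will enter a tube as one molecule or none. A contaminant present in one reaction out of five escapes both blanks 64% of the time, yet appears in about five of the 24 knees. A shared kit lot supplies the same pool, but every tube draws differently from it.

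The read threshold will not catch these. If 200 templates yield 100,000 reads, one molecule averages 500 reads, ten times the cutoff. Deeper sequencing only recounts the same molecules, and a concentrated mock community would look perfect throughout.

Subtraction will thus remove the shared contaminants and leave the sporadic ones. Most uninflamed knees will probably have short, convincing lists that differ between patients and resemble personal microbiomes. Inflamed knees should look much the same, with any real organism buried among the accidents. This pattern is likely, although list length depends on the unknown diversity of the contamination.

Chance draws should seldom repeat, whereas an organism supplying even ten copies per reaction should appear almost every time. The work should therefore proceed with each fluid split into three separately extracted and sequenced portions, retaining only species that recur in all three. The twelve uninflamed knees, treated identically, should then serve alongside the blanks as the background reference. An inflamed knee is assigned an organism only when it repeats and clearly exceeds that background. Otherwise its report should read that no bacteria were reproducibly detected.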